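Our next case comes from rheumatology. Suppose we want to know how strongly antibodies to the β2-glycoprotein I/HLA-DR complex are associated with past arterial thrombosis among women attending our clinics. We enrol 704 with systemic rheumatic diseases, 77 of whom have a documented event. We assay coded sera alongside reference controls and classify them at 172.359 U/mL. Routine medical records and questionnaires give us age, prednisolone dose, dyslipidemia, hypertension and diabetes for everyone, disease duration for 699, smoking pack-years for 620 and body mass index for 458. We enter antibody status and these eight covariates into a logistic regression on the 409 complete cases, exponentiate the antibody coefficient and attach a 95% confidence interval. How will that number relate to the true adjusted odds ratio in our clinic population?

The model retains 409 of 704 women, or 58%, with missing body mass index accounting for most exclusions. If events are lost proportionately, roughly 45 of the 77 remain.

The first concern is that these women are unrepresentative. An odds ratio tolerates a good deal of this, however. Selection on the modelled covariates or antibody status alone does not bias a correctly specified model, and selection on thrombosis alone shifts only the intercept. Distortion requires completeness to depend on antibody and outcome jointly. To double the odds ratio, antibody-positive cases would need, for example, 90% retention against 45% for antibody-negative cases, with no such difference among non-cases. Weight and smoking were recorded routinely and the sera were assayed under code, so there is no direct route to that pattern. Disease severity could provide an indirect one, but probably much weaker.

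The scarcer resource is events. About 45 events for nine predictors gives five per coefficient, at which ordinary logistic regression tends to exaggerate log odds ratios by roughly 5–15%. A true odds ratio of 3 might become about 3.2 to 3.5. Sampling error is considerably larger. If 10 to 20 retained cases are antibody-positive, the standard error of the log odds ratio will be roughly 0.35–0.45, giving an interval extending a little over twofold in each direction, or about 1.4 to 6.6 around an estimate of 3.

The threshold would add optimism if it had been tuned against these same events. Its origin is not stated, and taken as a fixed value it simply defines the exposure.

The result should therefore be a reasonable but imprecise estimate of the clinic's adjusted odds ratio at that threshold, perhaps slightly too far from 1, with an interval likely to cover the truth. Excluding incomplete records mainly costs precision and is unlikely to create the association. Multiple imputation using all 704 women should give a broadly similar estimate with a narrower interval.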